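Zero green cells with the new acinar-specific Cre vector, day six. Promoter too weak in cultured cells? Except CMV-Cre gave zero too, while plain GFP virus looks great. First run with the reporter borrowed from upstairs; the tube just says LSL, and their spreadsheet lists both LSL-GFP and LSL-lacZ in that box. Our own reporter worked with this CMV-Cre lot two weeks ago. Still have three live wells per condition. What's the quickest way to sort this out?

My bet is that you borrowed LSL-lacZ, which would never turn green. A weak acinar promoter wouldn't explain CMV-Cre failing too.

Stain one well per condition with X-gal today. Fix for about five minutes in 2% formaldehyde with 0.2% glutaraldehyde, wash, and incubate in staining solution containing 1 mg/ml X-gal at 37°C without CO2. Check after a few hours and again tomorrow. Keep the pH around 7.5 to 8 to limit endogenous activity, with the GFP-only well as your negative control.

Blue cells with CMV-Cre identify the reporter, and the acinar-Cre well then tells you whether your new vector works. You can rescue the remaining wells with a beta-galactosidase antibody.

If nothing turns blue, suspect a dead or low-titre reporter stock. PCR on the tube for GFP and lacZ will settle its identity. Either way, set up both Cre vectors with your own reporter, preferably on fresh cells, since acinar promoter activity fades in culture.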